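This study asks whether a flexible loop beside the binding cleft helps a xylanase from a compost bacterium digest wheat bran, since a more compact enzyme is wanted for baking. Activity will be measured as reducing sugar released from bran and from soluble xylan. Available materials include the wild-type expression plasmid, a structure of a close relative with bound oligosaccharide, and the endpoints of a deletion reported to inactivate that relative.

The primary comparison will be between wild type and a deletion confined to the loop's disordered, variable interior. We will set its limits by mapping the reported endpoints onto the structure and preserving every nearby sugar-contacting residue. The reported deletion cannot answer the question alone, because removing one such residue at a hinge could account for its whole effect.

Supporting constructs will comprise the reported deletion, that deletion with only the suspect boundary residue restored, and an alanine substitution of each suspect in the intact enzyme.

Each protein will be titrated over a thousandfold range. The outcome will be the mutant concentration divided by the wild-type concentration giving equal sugar release in equal time.

Ratios near one for the interior deletion and add-back, with a raised ratio for the substitution, will assign the defect to the hinge. A raised ratio for a folded interior deletion will indicate a probable contribution from the body. Each substrate will be judged separately. Failure on bran alone will not implicate the body, since one lost contact may matter mainly on difficult material.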